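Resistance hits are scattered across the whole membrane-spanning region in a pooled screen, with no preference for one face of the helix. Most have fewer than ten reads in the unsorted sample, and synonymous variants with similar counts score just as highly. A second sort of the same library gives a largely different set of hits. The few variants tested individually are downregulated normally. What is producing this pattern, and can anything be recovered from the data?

This is almost certainly sampling noise from poorly represented variants. With fewer than ten input reads, a few stray cells or a PCR jackpot can produce a large enrichment. The high synonymous scores, poor replication and normal individual results all agree, so the current hits say nothing about which helix face matters.

The well-covered variants may still be usable. Plot synonymous scores against input count and set a cutoff where their spread settles, often around 50 to 100 reads. Rescore both sorts with a count-aware method such as Enrich2 or DiMSum, and require enrichment in both beyond that of synonymous controls with similar counts. Pooling chemically similar substitutions at each position can recover weaker signals. Report poorly covered positions as unmeasured.

Next, find the bottleneck by sequencing the plasmid pool and fresh amplifications of any remaining genomic DNA. If repeat PCRs agree and deeper sequencing brings the sorts together, you can rescue the experiment. If repeat PCRs disagree, use more template across several reactions with fewer cycles. If they agree but the sorts still differ, too few cells were sampled and you must sort again. Variants already scarce in the plasmid pool need resynthesis or supplementation.

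For a repeat, maintain 500 to 1,000 cells per variant through sorting, use two independent transductions, and gate on ligase-positive cells, since nonexpressers look resistant.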